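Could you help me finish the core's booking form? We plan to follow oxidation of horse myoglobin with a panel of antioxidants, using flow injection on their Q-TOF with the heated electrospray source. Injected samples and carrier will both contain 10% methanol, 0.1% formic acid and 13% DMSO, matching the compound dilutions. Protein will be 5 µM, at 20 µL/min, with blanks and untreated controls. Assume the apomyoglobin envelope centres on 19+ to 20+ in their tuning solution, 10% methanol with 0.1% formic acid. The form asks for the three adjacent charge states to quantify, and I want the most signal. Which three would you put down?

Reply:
Copying 18+ to 20+ from the tuning solution would work only if the DMSO were a bystander, and at 13% it won't be. It boils at 189 °C, so as water and methanol evaporate, the droplets that finally release your protein become rich in it.

DMSO does have a reputation for raising charge at this concentration. Much of that effect, however, comes from unfolding compact proteins in the droplet. In 0.1% formic acid your myoglobin has already lost its haem and opened up, as the 19+ to 20+ envelope shows, so there is little left to gain that way. Nor would I expect help from surface tension, since DMSO's is well below that of the water it replaces.

What remains is its basicity. In the gas phase DMSO holds a proton far more strongly than water or methanol does, and a heated source running at 20 µL/min will supply plenty of its vapour. Highly charged ions give up protons most readily because of their internal repulsion, so the top of the envelope should be stripped preferentially and the intensity should collect several charges lower, though labs have had mixed results on this. Quantifying around 20+ risks leaving you on a weak, variable shoulder.

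Oxidation itself shouldn't alter the choice much. Adding a few oxygens barely changes the number of protonation sites, so modified and unmodified protein should have similar envelopes, and their ratio should remain usable. Each oxygen will shift these peaks by about one m/z unit, which a Q-TOF separates comfortably. With DMSO matched between carrier and samples, the envelope should also hold steady across each injection.

I'd put down 15+, 16+ and 17+, at approximately m/z 1131.1, 1060.5 and 998.1. A downward shift seems more likely than not by a fair margin, but the exact centre depends on source conditions and could be two charges off. Ask the core to save full scans from m/z 600 to 2000, so you can re-extract a different trio if your first untreated control peaks elsewhere.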